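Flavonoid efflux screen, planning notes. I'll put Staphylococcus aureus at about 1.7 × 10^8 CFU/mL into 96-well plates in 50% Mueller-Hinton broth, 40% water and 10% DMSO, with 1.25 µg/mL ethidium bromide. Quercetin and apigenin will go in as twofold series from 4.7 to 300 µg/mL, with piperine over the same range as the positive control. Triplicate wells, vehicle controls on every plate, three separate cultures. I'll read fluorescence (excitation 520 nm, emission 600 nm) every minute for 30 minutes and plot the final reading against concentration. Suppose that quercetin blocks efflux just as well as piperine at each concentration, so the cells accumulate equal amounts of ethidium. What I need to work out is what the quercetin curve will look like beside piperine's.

Let's start with what the reader measures. Ethidium becomes bright when it intercalates into nucleic acids, so equal accumulation gives equal fluorescence only if the dye is equally bound and equally bright under both treatments.

Now we put the concentrations side by side. Ethidium is about 3 µM, while quercetin runs from about 16 µM to 1 mM, a fivefold to three-hundredfold excess. Could it simply absorb our light? Its main band is near 370 nm, so dissolved quercetin should take little at 520 or 600 nm. Precipitation could add scatter in the top wells, even with 10% DMSO, but we'd treat that as secondary.

The larger concern is molecular. Quercetin is a flat, electron-rich polyphenol that associates with DNA and can lower ethidium fluorescence by quenching or displacing the dye. It binds more weakly than ethidium, but with a rough association constant of 10,000 per molar, interference becomes substantial around 100 µM, or 30 µg/mL. We don't know the intracellular concentration, but that estimate sits in the middle of our series.

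How much loss would matter? If blocking efflux doubles the signal, halving the brightness erases the entire response. Both effects grow with dose, and a loss that large is quite plausible in our upper wells. Neither vehicle nor piperine controls would reveal it.

So we should expect piperine's curve to rise toward a plateau, with quercetin's lying below it and the gap widening with concentration. Quercetin may rise slightly at first, then flatten or fall, possibly below vehicle, looking weak or inactive despite equal inhibition. To size the loss, we should titrate each compound, including apigenin, against ethidium with DNA or heat-killed cells in the same medium. To compare potency, we should separate the cells from the medium and measure ethidium by LC-MS.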